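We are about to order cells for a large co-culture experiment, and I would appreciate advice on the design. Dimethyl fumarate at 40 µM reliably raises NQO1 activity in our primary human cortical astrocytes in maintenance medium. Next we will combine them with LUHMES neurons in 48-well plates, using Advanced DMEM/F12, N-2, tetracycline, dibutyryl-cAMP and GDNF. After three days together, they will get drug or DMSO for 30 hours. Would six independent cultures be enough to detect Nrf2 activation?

In that medium, expect roughly no induction over DMSO, however many cultures you run. Advanced DMEM/F12-based neuronal medium can drive astrocytic Nrf2 to an apparent maximum before you add drug. Your DMSO wells would share that activation, making a good compound look inactive. Run a small medium comparison before placing the order.

First, plate astrocytes without neurons at your 48-well co-culture density. Use maintenance medium, your complete LUHMES medium and Neurobasal with B-27. Add standard DMEM/F12 with N-2 if you have room.

Second, wait your planned three days, then give DMSO or 40 µM dimethyl fumarate for 30 hours. Measure NQO1 and make sure the highest readings are within the linear range.

Third, divide each medium's DMSO value by the maintenance DMSO value to get the baseline shift, B. Divide drug by DMSO within each medium to get induction, F. Under a fixed ceiling, F is approximately maintenance F divided by B, so a baseline shift as large as your usual drug response leaves no window.

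Fourth, confirm that any raised baseline disappears with Nrf2 siRNA but survives non-targeting siRNA, since other pathways also control NQO1.

Fifth, if B is high and F is near 1, switch the base. The rise happens without neurons, cAMP or GDNF, and nothing so far points to tetracycline or N-2. The ingredient responsible has not been identified.

Finally, select a medium with B close to 1 and F intact. Check that your LUHMES cells differentiate in it and that the co-culture responds. That pilot's effect and variance will tell you whether six cultures suffice.

Neurobasal/B-27 has the best support, but only in astrocytes alone and with 20 mM added KCl. Drug responses in standard DMEM/F12 are uncertain. All of this rests on limited NQO1 evidence, so let the results from your cortical cells decide.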